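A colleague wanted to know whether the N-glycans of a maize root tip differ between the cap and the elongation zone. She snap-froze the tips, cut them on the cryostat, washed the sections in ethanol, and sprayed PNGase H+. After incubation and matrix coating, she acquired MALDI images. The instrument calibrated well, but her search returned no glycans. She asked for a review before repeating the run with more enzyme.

Glycan images require glycoproteins that stay in place and remain accessible. Unfixed plant sections may lose or mask them, so extra enzyme is unlikely to help. She should fix intact tips in 10% formalin for 24 hours and embed them in paraffin. After sectioning, dewaxing and rehydration, she should steam the slides in citraconic buffer near pH 3 for 30 minutes, then dry them without a water exchange, because PNGase H+ needs acid. Evidence is thin and laboratories report mixed results, so she should first confirm signal on one maize section.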